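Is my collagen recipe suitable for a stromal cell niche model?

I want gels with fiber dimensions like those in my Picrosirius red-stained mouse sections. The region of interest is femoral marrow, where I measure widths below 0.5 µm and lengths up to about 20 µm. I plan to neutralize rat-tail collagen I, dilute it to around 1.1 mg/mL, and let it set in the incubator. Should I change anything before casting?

Most people would start with a plain gel at 37 °C, and that is the right choice here.

The standard recipe falls short when the target contains long, thick bundles, as perimysium, lung and bone matrix do. Those call for crowding with 8 kDa polyethylene glycol at 100% fractional volume occupancy, which enlarges fibers more than setting at 4 °C. Your target is marrow, however, and its short, slender fibers already resemble those of uncrowded collagen. Either treatment would move you away from it.

Go ahead and adjust the collagen to pH 7.5, dilute it in PBS to your planned concentration, and give it an hour at 37 °C before adding medium and cells. Image one gel by confocal reflectance and put both gel and tissue through the same ridge-detection analysis, since collagen preparations vary. Widths this small approach the optical resolution limit, so compare lengths as well and don't overinterpret slight differences in thickness. If density or alignment matters to your niche, assess those separately, because similar fiber dimensions do not guarantee either.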